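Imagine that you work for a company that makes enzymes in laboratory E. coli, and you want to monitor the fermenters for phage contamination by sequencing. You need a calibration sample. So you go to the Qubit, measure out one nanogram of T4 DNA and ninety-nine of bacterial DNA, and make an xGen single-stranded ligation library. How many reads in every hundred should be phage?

Most of you will say one. Those who remember that T4 hydroxymethylates its cytosines and then attaches glucose may say fewer, expecting the enzymes to struggle. With multiple displacement amplification, you would indeed lose nearly all of it. But this ligation chemistry copes quite well, and you should expect about three.

Why? Because the error happened before you opened the kit. Those modifications probably interfere with the dye, and what Qubit calls one nanogram is closer to three. Multiply the phage mass by three, leave the bacterial mass alone, and divide by the new total. Three over 102 is about 3%. Miss this, and your calibration credits the assay with triple the response it really has.

Now, the evidence behind that number is slim, so check your own tubes. Remove RNA and free nucleotides, and measure both DNAs by absorbance and by Qubit. Take the absorbance-to-Qubit concentration ratio for the phage and divide it by the ratio for the bacterium. That is your multiplier. Better still, mix the next standard by absorbance and leave the multiplier out.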